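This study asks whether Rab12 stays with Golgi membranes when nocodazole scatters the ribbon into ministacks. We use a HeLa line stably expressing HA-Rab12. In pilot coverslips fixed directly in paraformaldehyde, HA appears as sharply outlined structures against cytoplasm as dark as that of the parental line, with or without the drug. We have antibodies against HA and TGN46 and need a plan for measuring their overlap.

Most people would fix directly, stain both proteins and measure overlap, and that is the right approach here.

It fails when a large soluble pool covers the membranes, as often happens with overexpressed Rab12 tagged at either terminus. The remedy then is to open unfixed cells briefly with ice-cold digitonin and rinse away the cytosol ahead of fixation. Our pilot already shows distinct structures on a dark background in both conditions, so there is no haze to remove. Extraction could only put weakly attached protein and cell attachment at risk.

We will proceed as follows.

1. Seed tagged and parental cells on coverslips, and treat matched sets with vehicle or nocodazole under the pilot conditions.
2. Fix the intact cells in 4% paraformaldehyde for 15 minutes, then wash them in PBS.
3. Block for 30 minutes using PBS supplemented with 2.5% fetal bovine serum, 0.2 M glycine and 0.1% Triton X-100.
4. Apply the HA and TGN46 antibodies and suitable secondaries, including single-stained samples to check bleed-through.
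5. Collect unsaturated confocal stacks with constant settings, choosing fields from the TGN46 channel alone.
6. Subtract the HA background measured in parental cells. Segment both channels, and calculate for each cell the share of HA signal in structures that falls within TGN46 objects.
7. Compare treatments using independent experiments as replicates, and estimate chance overlap by shifting one channel within the cell outline.

Overlap that stays well above chance after dispersal will support continued Golgi association. A fall toward chance will suggest that Rab12 separates from TGN46-positive membranes.

We will reconsider the preparation only if a later batch develops diffuse staining that obscures the structures. Digitonin extraction has a mixed record between labs, so whoever tries it should first confirm, beside unextracted cells, that it clears soluble GFP and preserves the TGN46 pattern.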